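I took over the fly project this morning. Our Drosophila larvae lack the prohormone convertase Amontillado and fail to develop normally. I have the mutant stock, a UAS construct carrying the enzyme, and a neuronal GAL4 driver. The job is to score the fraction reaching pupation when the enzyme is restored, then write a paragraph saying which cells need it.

One driver can only show me sufficiency. In C. elegans, convertases sometimes rescue from tissues with no detectable substrate, possibly through secretion, and gut can rival neurons for insulin-dependent dauer formation. Support is limited and labs disagree, since other phenotypes respond only to particular neurons. I'll have to check flies myself.

I'll drive expression in neurons, other native sites and a tissue lacking the enzyme, comparing each with siblings without the construct. Above all, I'll remove the endogenous enzyme tissue by tissue before writing that any cells need it.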